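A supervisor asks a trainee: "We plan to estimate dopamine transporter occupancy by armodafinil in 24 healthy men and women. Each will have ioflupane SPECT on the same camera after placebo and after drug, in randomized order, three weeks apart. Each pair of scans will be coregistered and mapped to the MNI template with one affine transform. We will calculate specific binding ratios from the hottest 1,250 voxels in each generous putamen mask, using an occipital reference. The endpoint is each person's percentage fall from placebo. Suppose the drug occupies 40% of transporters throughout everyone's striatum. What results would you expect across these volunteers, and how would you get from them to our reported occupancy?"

Let's write each voxel as nondisplaceable background plus specific binding. The drug leaves the background alone and multiplies the specific part by 0.6. Dividing by occipital activity and subtracting one removes the injected dose and overall scale, so at the usual stable imaging time a placebo ratio of 2.0 becomes 1.2, and a ratio of 3.0 becomes 1.8. Both are 40% falls.

Now we pass those signals through the camera. Blurring spills counts out of the putamen, more severely in smaller structures, and brings some in from the caudate. But blurring is linear, and the caudate is equally occupied, so the whole specific image is still multiplied by 0.6. With roughly uniform background, each person's recovery factor cancels in the percentage change.

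Next we map to the template. A fixed 1,250 voxels represents different native volumes in different heads, so it could distort comparisons of absolute binding, including those between men and women. Here, however, both scans share one transform, and each person is compared with themselves. Whatever dilution their anatomy causes applies to both scans.

Could choosing the hottest voxels select different tissue after drug? Without noise it cannot, because uniform scaling above a flat background preserves their ranking. With noise, selection favors upward fluctuations, somewhat more in the lower-contrast drug scan, nudging occupancy downward. Averaging so many voxels around a striatum that remains well above background should keep that effect modest. Three weeks is ample for both drug and iodine-123 to disappear, and randomization balances order effects.

We should therefore expect values scattered around 40%, perhaps slightly below, with ordinary test-retest variation and no important dependence on sex, head size or baseline binding. We calculate 100 × (1 − drug ratio/placebo ratio) for each person and report the mean with its confidence interval. The risk of material bias is low, and we can proceed as planned.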